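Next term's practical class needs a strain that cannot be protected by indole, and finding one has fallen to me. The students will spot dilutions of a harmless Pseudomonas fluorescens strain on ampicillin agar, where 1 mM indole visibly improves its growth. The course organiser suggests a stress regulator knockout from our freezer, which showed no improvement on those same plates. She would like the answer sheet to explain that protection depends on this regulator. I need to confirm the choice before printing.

What would make that answer wrong? The knockout might respond perfectly well to a different amount of indole. I would then be teaching a change in dose response as though it were a missing mechanism. The precedent is only qualitative, chiefly in P. aeruginosa, but I can check our strain cheaply.

I'll start by finding ampicillin levels that suppress parent and knockout sharply and about equally. Stopping there would leave the indole question open, so I'll prepare paired plates, with and without ampicillin, containing 0, 0.1, 0.25, 0.5 or 1 mM indole. Separate closed tubs will keep vapour from crossing between concentrations.

At 24 hours I'll calculate S, the count with ampicillin divided by the count without, and plot log10[S(i)/S(0)] against indole concentration i. A flat plot sends me on to 0.05 mM, a tolerated 2 mM, and slightly different ampicillin levels.

If protection turns up repeatedly anywhere, the regulator is dispensable and the answer sheet changes. To print that it is needed over our range, I want no response at any tolerated dose, plus successful complementation.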